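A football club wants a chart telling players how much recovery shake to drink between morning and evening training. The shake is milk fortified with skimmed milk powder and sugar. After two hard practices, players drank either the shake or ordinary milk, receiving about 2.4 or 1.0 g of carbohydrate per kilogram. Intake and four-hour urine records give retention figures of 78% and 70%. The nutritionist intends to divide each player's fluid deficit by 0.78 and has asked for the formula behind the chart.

The detail that matters is 2.4 g/kg of carbohydrate, much of it lactose, arriving just after hard exercise. Even players who tolerate dairy may not absorb it all. What remains holds water in the bowel, and the 78% counts that water as retained even after it leaves as stool. The chart would inherit the error.

1. Begin with what enters. A drink of mass M and water proportion w supplies W = wM, which is its mass minus its solids. Add any water from food or other drinks.

2. Subtract what leaves. With urine U, stool mass S, stool water fraction f, and sweat and respiratory loss E, the gain is R = W − U − fS − E.

3. Obtain S for each drink. Repeat the sessions, weighing stools separately from urine for at least four hours. Note consistency, enter zero for no movement, and ask about later diarrhoea. Dry samples to find f, or try 0.75 to 0.90.

4. Look for fluid still unabsorbed. After a day low in fermentable carbohydrate, take symptoms and breath hydrogen at baseline and half-hourly. A rise above 10–20 ppm suggests malabsorption but gives no volume. Check plasma osmolality, plasma volume and nude mass, remembering that mass includes gut contents.

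5. Define each player's yield as r = (W − U − fS)/W, so that R = rwM − E when the drink is the only source. Replacing a deficit D then requires M = (D + E)/(rw).

6. Compare yields within players. At W = 1,500 ml, an eight-point lead is 120 ml, which about 130–160 g of extra stool per player would erase. If the ranking changes with f, it is unresolved.

Use the formula only near the tested dose, since more shake also means more carbohydrate and may lower r. Evidence is too thin for a standard deduction, or for assuming the shake is worse. Until stools are measured, ask players what they recall and treat retention as a ceiling and the chart as provisional.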